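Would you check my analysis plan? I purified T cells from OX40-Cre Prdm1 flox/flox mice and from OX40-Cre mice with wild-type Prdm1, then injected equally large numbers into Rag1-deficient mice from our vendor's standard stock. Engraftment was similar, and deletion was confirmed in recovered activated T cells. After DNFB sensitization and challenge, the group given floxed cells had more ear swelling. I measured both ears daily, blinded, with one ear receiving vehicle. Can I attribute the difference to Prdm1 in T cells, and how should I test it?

The ears you measured belong to stock Rag1-deficient recipients, which carry neither Cre nor a floxed allele. OX40-Cre confounds skin experiments in intact floxed mice because it also recombines in epidermis and hair follicles. Here only the purified donor cells carry it, so the keratinocytes are genetically the same in both groups. You can attribute a difference to Prdm1 loss in the transferred T cells without adding chimeras or epidermal deletion assays.

Proceed with the ordinary analysis. For each mouse and day, subtract the thickness change in the vehicle ear from that in the challenged ear. Fit a mixed model with donor genotype, day and their interaction as fixed effects and recipient as a random effect. If you used several independent donor preparations, account for those too. For a single time point chosen in advance, Welch's t test is suitable when the recipients are independent.

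Plot individual animals and report the difference with its confidence interval. Your Cre-positive control donors already account for the knock-in, and the large, matched cell doses limit lymphopenia-driven activation.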